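A cell that loses one doubling a day is down to about an eighth of its share of a culture by day three. That figure stays with me from my reading on stem cell screens. Factors that trigger differentiation most strongly also slow their cells' growth, so late harvests lose them. More generally, evidence can drain away while I wait for an outcome to become obvious.

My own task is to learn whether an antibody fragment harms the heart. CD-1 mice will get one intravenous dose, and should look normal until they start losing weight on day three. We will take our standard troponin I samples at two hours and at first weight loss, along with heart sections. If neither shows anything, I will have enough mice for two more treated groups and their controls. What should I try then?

Our second sample also waits for the obvious outcome. Troponin stands where those vanishing cells do, though nothing is being outgrown: probably its release slows and the circulation clears it. It can be high while mice look well, then normal when they are ill and their hearts still damaged. Two blank readings might send me off to another organ for no good reason.

The screen's arithmetic can't give me the window. That has to be measured, particularly as some labs find troponin back down after 36 hours while others find it clearly raised at 48. I would keep the dose and put the remaining groups at about 24 and 48 hours, with controls bled identically, and ask for another at 6–8 hours. I would run them however clean the first sections looked, because routine histology can miss the same injury that a mistimed bleed does.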